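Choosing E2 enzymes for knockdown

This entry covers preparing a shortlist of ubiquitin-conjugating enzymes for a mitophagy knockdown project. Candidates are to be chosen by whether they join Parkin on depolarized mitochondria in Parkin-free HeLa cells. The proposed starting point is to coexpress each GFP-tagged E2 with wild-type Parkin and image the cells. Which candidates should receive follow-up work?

1. Replace the proposed pair with Ash-Parkin C431A and an E2 fused to tetrameric Azami-Green. Binding is transient, and GFP with active Parkin misses UBE2L3, so the shortlist would omit a real partner. Oligomeric Ash lets dead Parkin accumulate through phospho-ubiquitin binding, most likely by self-association, and this pairing makes UBE2L3 recruitment visible.
2. Retain each E2's catalytic cysteine and delete any membrane anchor, so that the enzyme is free to relocate.
3. Include UBE2L3 and its binding-defective F63R mutant, which provide positive and negative controls.
4. Apply 10 μM valinomycin or DMSO for 3 hours. Score only the mitochondrial signal gained with depolarization, since some fusions already form dots at rest.
5. Use HA- or EGFP-tagged Parkin for any accompanying claim about whether recruitment needs catalysis. Ash and GST bypass the ubiquitination feedback and conceal the mutant's defect.
6. Assay ubiquitination separately, because a recruited E2 can support very little. Put candidates that are both recruited and active first on the knockdown list.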